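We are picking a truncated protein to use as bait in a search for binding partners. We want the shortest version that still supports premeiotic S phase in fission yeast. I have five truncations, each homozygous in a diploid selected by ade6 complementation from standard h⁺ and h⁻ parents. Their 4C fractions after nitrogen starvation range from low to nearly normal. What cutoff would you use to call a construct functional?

I wouldn't set one from these cultures. They include cells that express only one mating type and should stay at 2C even with a working protein. They also include mating cells, which can make a dead construct appear to support replication. Either could give you the wrong bait.

Move each truncation into two prototrophic parents, mat1-P H1Δ17 and mat1-M H1Δ17, which cannot switch mating type. Link a different antibiotic resistance to each mat1 allele, reserving a third marker for the truncation. After a day of mating on malt extract, select on yeast extract with both antibiotics, which demands both alleles.

Grow fresh colonies overnight from OD600 0.025 to 0.3–0.5 in minimal sporulation medium with nitrogen and no amino acids. Give three nitrogen-free washes and starve at 0.5. Verify that map3 and mam1 reporters come on together, and discard clumps from the analysis.

Then compare each construct with full-length, null and mei3Δ diploids at several times, because timing can still vary. Choose the shortest that behaves like full length in both DNA profiles and microscopy.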